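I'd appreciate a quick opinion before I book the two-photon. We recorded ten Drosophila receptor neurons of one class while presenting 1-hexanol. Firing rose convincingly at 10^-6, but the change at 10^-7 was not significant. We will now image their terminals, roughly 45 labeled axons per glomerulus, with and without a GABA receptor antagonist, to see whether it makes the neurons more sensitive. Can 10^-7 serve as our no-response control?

Use solvent as the control, because 10^-7 may well give a signal. Imaging sums 45 axons per trial, improving signal-to-noise by up to √45, nearly sevenfold, over one cell. Even with optical noise, that can expose responses ten recordings missed.

Measure ΔF/F across the entire glomerulus, average repeats within flies, and dilute until responses match solvent, since the threshold shift isn't predictable.

Also record spike dose-response curves with and without antagonist. Relieving presynaptic inhibition can increase terminal calcium while firing stays unchanged, so brighter terminals alone won't establish greater sensitivity.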